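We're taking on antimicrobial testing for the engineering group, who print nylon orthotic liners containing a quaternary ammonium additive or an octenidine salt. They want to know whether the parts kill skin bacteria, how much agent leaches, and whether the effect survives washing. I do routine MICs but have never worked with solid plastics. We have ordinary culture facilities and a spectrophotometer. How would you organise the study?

I'd build it around ISO 22196, a surface test that only needs plate counts. Request flat 50 mm square coupons, including additive-free nylon printed identically. Start with S. aureus and S. epidermidis, using triplicates on three days.

For killing, apply 0.4 mL of about 6 × 10⁵ CFU/mL in 1/500 nutrient broth under a 40 mm square film. Incubate humidified at 35 °C for 24 hours, recover in 10 mL Dey-Engley broth and count, including time-zero controls. Agree a target beforehand, typically 2 to 3 logs below plain nylon. Validate neutralisation first, because carried-over agent exaggerates killing. If the prints are porous, use the ASTM E2149 shake-flask method.

For leaching, soak coupons in artificial sweat at 37 °C, at 3 cm² per mL, replacing it at 1, 6, 24, 72 and 168 hours. Printing near 220 °C can leave octenidine dihydrochloride poorly water-soluble but still active, so sweat may understate what can come out. Check this for nylon with parallel coupons in 2 wt% Tween 20, using enough to dissolve three times their load, judged with similarly heated octenidine. Tween probably overstates skin exposure, so report both. Read octenidine near 280 nm against plain nylon extracts and standards in each medium. Quaternary ammoniums usually need a dye assay, such as disulfine blue, or outsourced LC-MS. Running the sweat extracts through your MIC method shows whether they're active.

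For durability, repeat the killing test after 1, 5, 10 and 20 washes following the intended care instructions. Rinse well and wash the controls too, since anionic detergents can inactivate both agents.

Pilot with unwashed coupons and S. aureus, and skip alcohol disinfection, which strips surface additive.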